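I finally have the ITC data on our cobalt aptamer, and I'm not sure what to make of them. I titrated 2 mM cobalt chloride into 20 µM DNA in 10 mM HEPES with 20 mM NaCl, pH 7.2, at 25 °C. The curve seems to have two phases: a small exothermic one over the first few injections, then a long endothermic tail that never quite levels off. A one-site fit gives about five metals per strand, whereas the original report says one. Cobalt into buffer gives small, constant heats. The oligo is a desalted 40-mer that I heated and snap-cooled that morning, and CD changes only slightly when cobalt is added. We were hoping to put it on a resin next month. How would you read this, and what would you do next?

My best reading is a small amount of tighter binding, possibly the reported site, followed by nonspecific association of cobalt with the DNA. A 40-mer carries about 39 phosphates, and at 20 mM NaCl they readily attract divalent ions, often endothermically as water is released. A one-site model cannot describe two phases of opposite sign, so I would disregard the five. Your blank rules out cobalt dilution heat, and a small CD change neither establishes nor excludes a specific site.

The most useful next experiment is to repeat the titration in 100 to 150 mM NaCl, alongside a scrambled strand of the same composition (or poly-T if yours is guanine-rich, since a scramble may still fold). Use 300 to 400 µM cobalt into 20 µM DNA, because your present injections probably deliver about one equivalent each and skip through the interesting region. If the heats are too small, double both concentrations or try 15 °C. Also run the original report's buffer if it differs.

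The other plausible contributors are synthesis impurities and mixed folding. A desalted 40-mer contains truncated strands and residual small molecules, so use HPLC or PAGE purified material, dialyse it, make the cobalt solution in the dialysate and check the DNA concentration at 260 nm. A native gel comparing snap-cooled and slowly cooled samples will show whether dimers need attention.

If the exothermic phase survives the salt, saturates near one equivalent and is absent from the control, you have good evidence for a specific site. Fit any remaining tail as a second, weak class of sites. If both strands behave alike, confirm by equilibrium dialysis with cobalt measured by ICP-MS, since binding with little enthalpy can escape ITC.

I would keep next month's plan, but begin with small batches of aptamer, control and blank resin. In a buffer as dilute as yours, DNA resin tends to retain divalent metals regardless of sequence, so screen several loading and wash media. Include 5 mM MgCl₂, which can suppress that background for lead aptamers but might also displace cobalt from your site. Load cobalt well below capacity with realistic calcium, magnesium and nickel, and measure every fraction. Scale up only if the aptamer clearly wins; otherwise, try another sequence or an iminodiacetate resin.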